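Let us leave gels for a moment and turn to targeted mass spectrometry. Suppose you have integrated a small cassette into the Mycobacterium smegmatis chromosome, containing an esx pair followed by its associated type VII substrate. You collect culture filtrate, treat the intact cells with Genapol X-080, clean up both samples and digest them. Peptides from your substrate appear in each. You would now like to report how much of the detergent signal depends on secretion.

Those peak areas arise from two different events, release into the liquid and removal from the cell by detergent. The two can have different requirements, whatever instrument does the measuring. Mutate the secretion motif and the filtrate peptides may disappear while the extract peptides stay as abundant as ever. Use that as your blank, and you could subtract away your answer.

Your first choice should therefore be the same cassette without either esx gene. Don't touch the promoter or the substrate's ribosome-binding site and coding region. Measure whole cells, filtrate, extract and residual pellet for both strains, and monitor peptides from a cytosolic protein and a native surface protein too. You want little lysis, normal extraction, and substrate that is easily measured in the deletion cells but undetectable in both outside fractions. It needn't pile up inside.

Do check, because this advice has only slim, qualitative support and the mechanism is unknown. Should extract peptides persist, try a mutant of the responsible secretion system. Finally, stain intact bacteria, since extractable protein may not be exposed.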